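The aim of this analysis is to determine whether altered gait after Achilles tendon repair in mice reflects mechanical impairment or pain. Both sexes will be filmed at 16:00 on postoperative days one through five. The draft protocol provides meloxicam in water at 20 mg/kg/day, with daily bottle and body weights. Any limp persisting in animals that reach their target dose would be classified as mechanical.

Target intake will not be accepted as evidence of analgesia during filming. Because drinking is largely nocturnal, we will estimate carryover as 0.5^(hours since drinking ÷ half-life). Nine hours at meloxicam's 2.3-hour half-life leaves about 7%, probably below the estimated therapeutic range, so pain could not be excluded. The proposed course can also produce gut injury and serious illness, especially in females, confounding sex comparisons. Before enrollment, we will select another drug or route with our veterinarian and verify plasma levels and pain relief at 16:00, since concentration alone cannot establish efficacy.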